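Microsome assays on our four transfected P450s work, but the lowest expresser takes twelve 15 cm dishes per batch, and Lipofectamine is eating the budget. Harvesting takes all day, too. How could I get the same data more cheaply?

Switch from Lipofectamine to linear PEI, which makes the reagent cost almost negligible and works very well in HEK293T cells. Start with 20 to 25 µg of DNA and 60 to 75 µg of PEI MAX per 15 cm dish at 70 to 80% confluence. Complex for 15 minutes in serum-free medium and harvest at about 48 h. First compare ratios of 2:1, 3:1 and 4:1 against Lipofectamine in six-well plates, judging by activity.

Also try the weakest P450 in a vector with a different 5′ untranslated region, keeping its Kozak sequence and any tag unchanged. A backbone can limit one coding sequence far more than its relatives, so switching could save many dishes. It won't always help, so first compare both constructs at small scale by blot and activity. When comparing enzymes, match or normalize to measured P450 levels.

To cut the harvesting, try skipping microsomes. Add substrate to intact transfected cells in 24-well plates and measure product in the medium. That suits relative activities and metabolite profiles with permeable substrates, but uptake and cellular metabolism affect the numbers, so keep microsomes for kinetic constants.

If you do need microsomes, suspension 293 cells with PEI replace all that scraping with one spin, provided you have a CO2 shaker. Make one large batch and store single-use aliquots at -80 °C in phosphate buffer with 20% glycerol. You can also freeze cell pellets and process several harvests together.

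You may be able to use fewer cells, too. Coexpressing P450 reductase often raises activity because the endogenous supply can be limiting, and cytochrome b5 helps some isoforms. Start at around four parts P450 plasmid to one part reductase. This can change the kinetics, so treat all four enzymes alike. Shrinking incubations to 25 to 50 µl also stretches each prep if your detection allows it.

For months of work, a stable pool of the weakest expresser removes repeat transfections altogether. If these are standard human drug-metabolizing isoforms, price commercial recombinant microsomes first, as they may cost less than your twelve dishes. Whichever route you take, run it once beside an existing batch and a negative control before combining data.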